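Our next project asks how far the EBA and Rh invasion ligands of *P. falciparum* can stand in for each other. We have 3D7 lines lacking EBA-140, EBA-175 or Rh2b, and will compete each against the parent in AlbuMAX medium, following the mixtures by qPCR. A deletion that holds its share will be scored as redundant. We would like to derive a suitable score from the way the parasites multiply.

Scoring these cultures alone would make EBA-140 look nearly free to lose. Its deletion line almost keeps up in AlbuMAX, yet loses close to half its ratio to the parent with each cycle in human serum. The derivation shows where the supplement enters.

Let the deletion line and parent multiply by factors a(m) and b(m) per 48-hour cycle in medium m. After n cycles, their numbers satisfy

D(n)/P(n) = [D(0)/P(0)] × [a(m)/b(m)]^n.

Dilution removes the same proportion of each and cancels out. Since qPCR gives p = D/(D + P), it follows that

ln[p/(1−p)] = ln[D(0)/P(0)] − n × s(m), with s(m) = ln[b(m)/a(m)].

A halving per cycle corresponds to s of about 0.7. Nothing in these equations connects s in one medium to s in another, so each must be measured.

1. To vary only m, supplement the same RPMI 1640 (2 mM L-glutamine, 25 mM HEPES, 50 µM hypoxanthine) with either 0.5% AlbuMAX II or 10% non-heat-inactivated O+ serum. Preferably include a half-and-half mixture. Use unchanged lots and O+ erythrocytes.
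2. Acclimate every line separately to every medium, for example for two cycles.
3. Set the intercept near zero by mixing synchronized rings 1:1. Run the media side by side in duplicate 5 mL wells at 5% hematocrit and 1% parasitemia, feeding daily and returning to 1% every two cycles.
4. Measure p at n = 0 and at least every two cycles for five to eight cycles, against standards with 0, 25, 50, 75 and 100% deletion DNA.
5. Regress the log odds on n and negate the slope.

Whether the other two deletions share this dependence is an open question, which their paired slopes will test. Verify any gap using different serum and a complemented or independently made line. Score a ligand as cheap to lose only if s is small under both supplements.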